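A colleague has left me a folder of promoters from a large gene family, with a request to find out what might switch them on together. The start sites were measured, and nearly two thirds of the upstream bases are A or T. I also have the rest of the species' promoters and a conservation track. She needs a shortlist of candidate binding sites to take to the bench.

My instinct is to match the background to the input. But what if the sites she needs are AT-rich themselves? The model would explain them away, and I can't validate a motif that never reaches my list. Switching entirely to a generic model could cost me different motifs.

So I need two otherwise identical searches, one against DNA surrounding these start sites and one against the species' whole promoter collection. Whatever turns up in either stays in play.

That leaves composition to be handled after discovery. For each motif I'll count matches in the real sequences and in 10,000 dinucleotide-preserving shuffles. I'll use a one-sided binomial test, with even odds, to compare the proximal window with its equal-sized upstream neighbor. A one-sided rank-sum test will tell me whether the matches are better conserved than the rest of the promoter. Motifs surviving all three after multiple-testing correction go to the top, and I'll plot the remainder for narrow peaks.

I can't assume this works equally well in every family. Before telling her that anything is absent, I'll make sure any known sites come back.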